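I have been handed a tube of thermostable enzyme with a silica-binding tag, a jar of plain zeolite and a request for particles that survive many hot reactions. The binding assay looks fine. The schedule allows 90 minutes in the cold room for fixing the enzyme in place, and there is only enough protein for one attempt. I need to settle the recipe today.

I should use 10% glutaraldehyde: 40 µL of 25% stock plus 60 µL of pH 6 phosphate per 5 mg of loaded zeolite. My instinct says 0.5% would protect activity, but that could leave roughly half of it removable. The tag binds reversibly and the mineral lacks amines, so I need a protein network to form quickly in the cold. Since 10% has limited support, I will challenge an aliquot with 1 M betaine beside an uncrosslinked control and assay both liquids and solids. Only the control should release enzyme.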